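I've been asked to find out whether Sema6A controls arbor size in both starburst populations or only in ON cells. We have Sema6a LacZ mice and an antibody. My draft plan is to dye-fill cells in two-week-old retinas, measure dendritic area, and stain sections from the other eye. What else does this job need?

I should test a germline deletion, with protein loss confirmed by western blot. The LacZ trap leaves OFF cells looking normal, probably through leftover function, whereas deletion nearly halves their area. My draft would make a shared requirement look specific to ON cells.

Antibody staining can miss OFF-cell protein too, reinforcing the mistake. I'll image entire cell bodies, including the side facing the dendrites, and check across development with a tagged allele or single-cell RNA sequencing, both of which detect OFF-cell expression. Deletion breeding goes first on my calendar.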